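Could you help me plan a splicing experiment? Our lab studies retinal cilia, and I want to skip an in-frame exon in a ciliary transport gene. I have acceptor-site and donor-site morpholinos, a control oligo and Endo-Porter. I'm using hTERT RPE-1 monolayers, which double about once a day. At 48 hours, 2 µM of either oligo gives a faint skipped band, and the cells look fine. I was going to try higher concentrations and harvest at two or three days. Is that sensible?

Yes. Weak early skipping can mislead in mature retinal organoids, where the effect may build for weeks, possibly because oligo enters the tissue slowly and is never diluted by division. Your cells are directly exposed to the medium and double daily. Waiting a month would dilute the oligo away, so an ordinary titration with an early harvest is right.

1. Seed the cells so that they remain in growth through the harvest. Include untreated wells, Endo-Porter alone and control oligo at each concentration, with three independent replicates.

2. Test each targeting morpholino at 2, 5 and 10 µM. Hold Endo-Porter constant at a level within the supplier's recommended range that your cells tolerate.

3. Collect RNA at 48 and 72 hours. At both times, check cell number, appearance and lactate dehydrogenase release.

4. Run RT-PCR with primers in the flanking exons, keeping amplification below saturation. Percent skipping equals 100 × skipped / (skipped + full-length). Sequence the shorter product to make sure it has the intended junction.

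5. Pick the better oligo and the lowest concentration that gives enough skipping without harming the cells. If both stay weak, check delivery with a fluorescent morpholino, looking for diffuse signal in the cytosol and nucleus. Adjust Endo-Porter if delivery is poor, and redesign the oligos if it is good.

6. Confirm the result with qPCR for the exon-containing transcript, and measure total transcript and protein. If protein falls, you will need a knockdown of all isoforms for comparison before assigning any effect to the exon.

7. Assay your phenotype within the first several days, allowing for turnover of the existing protein, and measure skipping in parallel wells on that day. Expect the effect to fade as the cells multiply, so treat fresh cultures for each experiment.

You should have your working conditions in about a week.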